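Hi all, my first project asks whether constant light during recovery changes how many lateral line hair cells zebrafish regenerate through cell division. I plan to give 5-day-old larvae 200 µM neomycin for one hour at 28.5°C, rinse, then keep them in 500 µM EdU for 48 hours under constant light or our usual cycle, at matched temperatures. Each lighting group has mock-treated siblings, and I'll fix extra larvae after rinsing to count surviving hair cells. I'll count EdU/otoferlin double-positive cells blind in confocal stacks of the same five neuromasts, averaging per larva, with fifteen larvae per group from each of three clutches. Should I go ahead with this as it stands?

Let's start with the hair cells going into neomycin. At five days, 200 µM for an hour kills most mature ones, while some immature cells survive. Those survivors could later pass for regenerated cells, but they are postmitotic and won't incorporate EdU. The larvae fixed after rinsing tell us how well the ablation worked, and because the lighting treatments begin afterwards, both groups start with the same injury.

Next we have supporting cells dividing to make replacements. Most of that division falls within the first day or so, and continuous EdU catches it even if light shifts the daily timing of S phase, which could have fooled us with a short pulse. Further divisions won't dilute the label away while EdU remains in the bath. Precursors already past S phase at the rinse will escape labeling, but they too predate the lighting difference. Could EdU itself distort things? Prolonged exposure can stress dividing cells, but this is an ordinary larval dose, shared by both groups, and EdU absorbs in the ultraviolet, so normal visible lighting shouldn't degrade it. Warming by the lamps is covered by the matched temperatures.

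Labeled daughters can then remain supporting cells or become hair cells, and otoferlin separates those fates. Some double-positive cells will come from normal growth and turnover, which light might also alter, but the mock-treated siblings give us that background under each regime. By 48 hours regeneration is well advanced, so we have a meaningful count for that time point.

At the microscope, stacks let us assign each nucleus to its own cell, using the same five neuromasts controls for size differences by position, and blinding protects the borderline calls. Averaging per larva avoids treating neuromasts as independent, and three clutches let us see whether the effect repeats.

None of these risks looks likely to create or hide a substantial lighting effect, so we can go ahead with the experiment as it stands.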